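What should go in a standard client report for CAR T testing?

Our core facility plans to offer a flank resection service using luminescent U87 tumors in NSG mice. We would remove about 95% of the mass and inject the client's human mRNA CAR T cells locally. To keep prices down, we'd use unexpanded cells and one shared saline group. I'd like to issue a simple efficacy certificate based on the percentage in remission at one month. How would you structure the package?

You would end up certifying inactive constructs. In this model, unexpanded human T cells clear most or all tumors within about a month with no CAR at all. Simply adding a mock arm produces the opposite mistake, because good constructs then have almost no room to beat it. Responders also develop graft-versus-host disease, sometimes fatally. A coculture screen won't alert you, as mock cells barely kill there.

Build the package this way:

1. Require same-donor mock and irrelevant-CAR cells with each order.
2. Activate and expand all preparations for about five days, delivering mRNA the day before injection. Tell clients that roughly half of expanded controls will still clear their tumors.
3. Make injections at surgery (day 0) and on day 5 the starting schedule.
4. Image repeatedly on days 2–8 and compare log bioluminescence with those controls, whose regressions begin around day 8.
5. Continue imaging for relapse and delayed response.

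The early window works for two doses of expanded cells bearing three tumor-targeting mRNA CARs, but isn't established for other constructs clients may bring. Replace the certificate with a report showing both early burden and late outcomes against donor-matched controls.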